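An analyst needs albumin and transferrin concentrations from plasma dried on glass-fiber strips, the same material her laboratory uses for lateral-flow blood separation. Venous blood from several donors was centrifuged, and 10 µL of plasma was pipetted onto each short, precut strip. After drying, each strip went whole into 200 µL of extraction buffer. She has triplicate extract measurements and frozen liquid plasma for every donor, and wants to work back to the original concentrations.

Most people would multiply the extract concentration by the dilution factor, and following the protein from pipette to tube shows that this is right here.

Let the plasma concentration be C and the applied volume be v. The strip receives an amount C × v. Wicking and drying may move that protein around, but the amounts in all parts of the strip still add up to C × v.

Position matters when whole blood separates along a strip and a cutout stands in for a volume of plasma. Then the 5 mm adjoining the red cells can yield nearly double the protein per area, so one discards it, takes the 5 to 20 mm piece, and corrects shared offsets using total protein. Here, a centrifuge removed the cells, and a measured volume was extracted in its entirety. There is no red-cell edge and no choice of sampling position.

With buffer volume V and recovered fraction r, the extract concentration is E = r × C × v / V. Rearranging gives C = E × V / (r × v). The ordinary procedure follows.

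1. Obtain E for each protein from the assay calibration, allowing for any later dilution.

2. Multiply by 200/10, or 20. This gives the plasma concentration if recovery is complete.

3. Divide that result by the matched liquid value to estimate r for each protein in each donor. If a loss is consistent across donors, use the average r in the formula. If it is erratic, improve the extraction.

4. Calculate each triplicate's mean and coefficient of variation, checking that the latter is below 20%.

5. Report the means, stating any recovery correction.

Trimming these strips would have thrown away part of a known sample. No area calibration is needed because the pipette set the volume, and equalizing total protein would remove real differences among donors. She can go ahead with the dilution calculation.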